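A dimming dish of cells infected with a fluorescent virus might suggest that the infection is retreating. With a virus that fuses and kills its hosts, it can mean the reverse. Dying cells lose their glow, and a DNA stain reveals some still in place as clumps of nuclei.

Gene delivery has its own version. After a large spinal dose of a vector, some of the neurons making the most product stop taking up a standard neuronal dye, possibly because their protein-making machinery is disrupted. In either setting, a cell can vanish from the data precisely because so much has happened to it.

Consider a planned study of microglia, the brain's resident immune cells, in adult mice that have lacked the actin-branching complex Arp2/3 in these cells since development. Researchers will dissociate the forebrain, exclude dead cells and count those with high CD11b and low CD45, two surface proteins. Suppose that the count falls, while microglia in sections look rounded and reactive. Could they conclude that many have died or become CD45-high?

Both conclusions assume that a changed cell keeps its badge. CD11b serves here as the glow and the dye did above, and cells losing it would be booked as missing. The study would exaggerate cell loss and could discard its most interesting material. The resemblance lies in the counting, and does not imply that these microglia are dying.

In fact, after developmental Arp2/3 loss, reactive microglia can stay CD45-low while splitting into CD11b-high and markedly CD11b-low groups. The evidence is limited to one model and the reason is unknown, but neither conclusion is safe. The researchers should begin with all live CD45-positive cells, exclude lymphocytes, monocytes and neutrophils, and count both CD11b groups. Before claiming any loss, they should also count microglia in sections using another marker, IBA1, checked against the nuclear protein PU.1 in mutants and controls.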